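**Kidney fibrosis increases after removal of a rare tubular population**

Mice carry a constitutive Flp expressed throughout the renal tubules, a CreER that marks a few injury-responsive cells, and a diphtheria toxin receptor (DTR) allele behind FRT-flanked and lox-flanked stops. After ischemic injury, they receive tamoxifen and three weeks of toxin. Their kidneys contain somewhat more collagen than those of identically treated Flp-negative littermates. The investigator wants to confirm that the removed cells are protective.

Most people first add triple-allele mice given saline in place of toxin. That comparison cannot settle the matter, because it removes intended and unintended killing together.

**Possible cause:** Flp leaves the whole tubular lineage protected by only the lox-flanked stop. Unintended killing is roughly population size × fraction recombined × probability of lethal leak, so even rare read-through could cause scarring over weeks of dosing. Flp-negative mice are spared, and a neutral ablation can appear harmful.

**Remedy:** Repeat the comparison using Flp-plus-DTR littermates without CreER, matching surgery, tamoxifen and toxin. Only fibrosis beyond their level supports a protective role. This leaves CreER effects unmatched, so report that. If space permits, also include CreER-plus-DTR mice and mice with both drivers but no DTR.

**Verification:** This explanation is extrapolated from limited liver evidence. Run the full dosing schedule in uninjured Flp-plus-DTR mice, with and without toxin, and measure tubular injury, cell death and collagen. A dark reporter does not rule out sensitivity. Shorten dosing if damage appears, and change systems if it rivals the effect you seek.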